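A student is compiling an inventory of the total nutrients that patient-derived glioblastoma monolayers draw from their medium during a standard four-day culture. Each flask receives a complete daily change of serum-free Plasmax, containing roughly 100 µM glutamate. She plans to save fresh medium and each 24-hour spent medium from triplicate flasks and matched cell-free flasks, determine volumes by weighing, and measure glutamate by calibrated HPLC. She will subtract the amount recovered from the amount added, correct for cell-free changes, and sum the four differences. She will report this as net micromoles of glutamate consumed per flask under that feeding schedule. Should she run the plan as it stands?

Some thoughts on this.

Does her subtraction measure what she says it does? She replaces all the medium daily and knows what goes in and comes out. The four differences therefore add up to net exchange under that schedule. Cell growth and falling concentrations affect the rate, but she is reporting a total per flask.

Can the medium itself make glutamate? Plasmax contains several times more glutamine than glutamate, and glutamine decays when warm. But it mostly forms pyroglutamate, and each batch is incubated for only a day. There is no serum to contribute enzymes. Her cell-free flasks should capture the small remainder, along with binding to plastic or coatings. Weighing handles evaporation.

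What about the cystine? It feeds the cells, but it also drives glutamate out through the xCT exchanger, which is often active in glioblastoma. Spent medium could therefore hold more glutamate than fresh medium. Would that break the plan? No. It would spoil a claim about gross uptake, but she explicitly reports a net amount. A negative value would be a valid entry showing that the cultures supply glutamate to their medium.

Could handling distort the result? A film of old medium stays behind at each change, but it is small and largely carries into the next day's sample. Glutamate near 100 µM is comfortably measurable by calibrated HPLC, and triplicate flasks will show whether a small difference stands above the scatter.

I am confident that the design supports the quantity she names. She should run it as it stands, reading any negative total as net release.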